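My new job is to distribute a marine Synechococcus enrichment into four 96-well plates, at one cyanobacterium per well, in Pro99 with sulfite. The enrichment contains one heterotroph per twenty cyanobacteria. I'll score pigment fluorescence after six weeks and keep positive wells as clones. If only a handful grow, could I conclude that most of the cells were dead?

Diluting a community changes each cell's surroundings as well as its numbers. If growth depends on neighbours, a healthy cell placed alone scores the same as a dead one.

About 95% of my wells would receive no heterotroph, and antioxidants only partly replace that support. I could badly underestimate viability, and the few positives might be the contaminated wells. Pour plates would restore the neighbours, but probably let them swim into my colonies.

I need living helpers on the far side of a barrier. I'll embed 100,000/mL in 0.3% nutrient agarose, overlay a 0.2 µm filter, promptly spot 10 µL drops averaging 1.25 cells, and dry them thoroughly to immobilise stray bacteria. Counts near that input, with about 29% of spots blank, would argue for live, single founders. Low counts would leave the question open. I'll keep only colonies that pass broth and SYBR screening.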